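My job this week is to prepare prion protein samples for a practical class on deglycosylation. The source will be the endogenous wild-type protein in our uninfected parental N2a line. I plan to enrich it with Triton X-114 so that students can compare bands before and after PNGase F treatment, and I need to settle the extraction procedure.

Keeping the detergent layer after warming is the step that counts. I'll lyse cold in 2% Triton X-114, clear the debris, warm to 37°C, spin, and collect the bottom phase.

I would reconsider for an aggregation-prone mutant, since some remain partly aqueous in N2a lysates despite their GPI anchors and need guanidine for near-complete recovery. These cells supply only normal prion protein, almost all of which enters detergent unaided. Denaturing before extraction would add work for little gain. I'll use the native detergent phase and precipitate it for the class.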